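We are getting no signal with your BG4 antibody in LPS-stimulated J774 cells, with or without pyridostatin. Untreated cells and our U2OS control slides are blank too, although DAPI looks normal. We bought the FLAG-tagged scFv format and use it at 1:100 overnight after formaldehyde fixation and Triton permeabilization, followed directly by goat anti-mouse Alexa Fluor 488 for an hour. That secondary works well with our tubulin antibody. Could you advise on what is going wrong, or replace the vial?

The most likely cause is a missing anti-FLAG step. BG4 in this format is a single-chain fragment with no mouse IgG regions, so your anti-mouse secondary has nothing to recognize. That explains why the U2OS slides are blank while tubulin works, and a replacement vial would behave the same way.

After fixation, permeabilization and blocking, incubate with BG4 at 1:100 as before. Add mouse anti-FLAG, such as clone M2, at about 1:500 to 1:1,000 for one hour, then your goat anti-mouse Alexa Fluor 488 for one hour. Wash three times for five minutes in PBS with 0.1% Tween 20 after each antibody. Rabbit anti-FLAG with an anti-rabbit secondary also works well.

Try U2OS first, with and without pyridostatin, and include a slide without BG4. You should see punctate nuclear staining that increases with the drug. For J774 cells, block with 5% goat serum to reduce background, and keep the control without BG4, since their Fc receptors can bind the anti-FLAG antibody. Any stained coverslips still unmounted in PBS are worth restaining from the BG4 step.

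Once staining works, judge stabilization in J774 from pyridostatin versus vehicle without LPS. In macrophages, LPS given with or before the drug can prevent the rise in BG4 signal, making an active compound look inactive. This may vary between lines, so run your LPS pair alongside to check.

If U2OS remains blank, check the anti-FLAG on a known FLAG-tagged sample. If that works, send us the lot number, storage history and images so we can look into a replacement.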